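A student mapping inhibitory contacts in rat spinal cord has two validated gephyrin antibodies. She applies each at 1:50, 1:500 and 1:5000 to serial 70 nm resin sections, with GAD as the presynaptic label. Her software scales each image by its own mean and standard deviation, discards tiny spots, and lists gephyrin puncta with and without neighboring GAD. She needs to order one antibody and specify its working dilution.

**Which antibody should she order?** She should favor the higher synaptic fraction, meaning detected synapses divided by gephyrin puncta. With such processing, it depends little on dilution.

**Why can't that score also set the dilution?** Puncta fade on and off synapses alike. Diluting a hundredfold can leave the ratio intact while cutting detections roughly two- to eightfold.

**What should set it?** She should calculate detected synapses per tissue volume and stop diluting before that declines. The supporting evidence is limited and comes from mouse cortex, so she should graph both quantities in spinal cord.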